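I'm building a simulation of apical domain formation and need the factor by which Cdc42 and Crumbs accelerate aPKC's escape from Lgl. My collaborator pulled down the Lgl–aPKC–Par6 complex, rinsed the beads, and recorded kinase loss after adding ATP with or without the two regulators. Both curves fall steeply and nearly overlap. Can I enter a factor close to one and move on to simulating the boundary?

Don't use that factor yet. Rinsed complexes act mostly nucleotide-free, letting ATP bypass the slow ADP departure that these regulators apparently accelerate. Your simulation would understate their control.

Ask your collaborator to preincubate the beads with 10 µM ADP and 10 mM MgCl2, then add regulators immediately followed by 100 µM ATP, sampling over 15 minutes at 16 °C. Use the ratio of initial release rates with and without regulators as an in vitro estimate. The mechanism is inferred, so check that ADP suppresses the ATP-only curve and the regulators restore release.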